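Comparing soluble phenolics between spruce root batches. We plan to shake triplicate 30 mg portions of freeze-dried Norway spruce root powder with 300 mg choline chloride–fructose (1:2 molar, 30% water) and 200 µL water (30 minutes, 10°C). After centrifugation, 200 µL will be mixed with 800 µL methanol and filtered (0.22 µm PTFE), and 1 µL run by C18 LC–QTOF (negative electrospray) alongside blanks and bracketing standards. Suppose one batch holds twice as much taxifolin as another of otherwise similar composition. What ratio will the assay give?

The expected ratio is about 2:1, since the same procedure should turn twice the taxifolin into twice the peak area.

Incomplete extraction, filter losses or ion suppression could lower the signal, but to distort the ratio they would have to remove a different fraction from each batch. Here the powder mass, solvent and handling are identical, and the root composition is similar. A short, cold extraction may leave some taxifolin behind, but should leave about the same proportion in both. Filtration takes place in roughly 80% methanol, which keeps taxifolin dissolved and gives it little tendency to stick to PTFE. Choline, chloride and fructose are abundant, but they elute near the void on C18, well ahead of taxifolin, and the fivefold dilution and 1 µL injection limit the load. Any suppression from coeluting root compounds will be much the same in both extracts.

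These shared effects may shift the absolute concentrations, but they largely cancel in the comparison. With peaks inside the range of the standards, the assay will give about 2:1.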